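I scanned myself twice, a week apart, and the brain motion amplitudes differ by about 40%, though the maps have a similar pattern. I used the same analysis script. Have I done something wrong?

Not necessarily. A 40% difference is more than I'd hope for with matched scans, but the similar pattern suggests you're measuring real motion and something has changed its scale.

I'd first check for an acquisition difference. Compare the headers for voxel size, slice thickness, cardiac phases, coil and, if relevant, velocity or displacement encoding. Check that the script reads those values from each file and uses the same amplification factor, if any. If you're using amplified MRI, a fixed frequency band in hertz can also capture different harmonics when heart rate changes. Correct any processing mismatch and rerun. If voxel sizes differ and you use phase-based optical flow, repeat the coarser scan at the finer resolution, since voxels above about 1.8 mm can inflate displacement even with matched processing.

Next, look at gating and image quality. Missed triggers or an irregular pulse blur the cycle and usually lower the peak, while noise and head movement can inflate it. Check the trigger logs and play the two cines side by side. A visibly ghosted scan is best repeated.

Positioning also matters, particularly in 2D, where a small change in slice angle alters the tissue and motion you capture. Register the scans and compare the average displacement curve in the same region, such as the pons. Avoid using the maximum voxel, which is very noisy.

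Finally, you may really have differed, since heart rate, blood pressure, breathing and caffeine can all affect pulsation. As a rough guide, a constant ratio everywhere suggests scaling or physiology, a broader and lower peak suggests gating, and extra motion in normally quiet regions suggests noise.

If nothing turns up, scan twice without moving, then get off the table, reposition and scan again. Rest for ten minutes beforehand and note your pulse and blood pressure. Disagreement between the first two points to gating, noise or processing, while a change only in the third points to positioning. If all three agree, day-to-day variation is more likely. In that case, standardise time of day and caffeine, and average over two or more visits when amplitude matters.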